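Does using the same tag throughout make a comparison fair? In ubiquitylation assays, it need not. His6-tagged ubiquitin can be attached readily to one substrate and poorly to another, although both accept untagged ubiquitin well. Charge repulsion is a possible but untested explanation. A good substrate thus ranks low while the positive control works. A label's cost depends on the surfaces it meets, so holding the label constant does not hold its effect constant.

**Worked case**

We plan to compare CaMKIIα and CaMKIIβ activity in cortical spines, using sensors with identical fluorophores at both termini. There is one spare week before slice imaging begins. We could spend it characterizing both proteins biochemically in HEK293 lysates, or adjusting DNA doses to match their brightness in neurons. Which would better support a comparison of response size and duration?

The two isoforms correspond to the two substrates, and the shared fluorophores to His6. A working α sensor, like the positive control, vouches only for itself. Indeed, this layout preserves α holoenzymes but appears to disrupt those of β, judging from lysate. Since lasting activity depends on phosphorylation between adjacent subunits, β could look falsely weak and brief at any matched brightness.

Choose the biochemistry, and use it to establish each sensor's oligomeric state. Ubiquitin can simply be used untagged, but fluorescence detection needs a label, so the reference here is the same isoform tagged once. Express the constructs separately for two days, sonicate in buffered saline, ultracentrifuge, and run the supernatants on Superose 6. Compare the holoenzyme peak's area with that of later peaks, using a denaturing gel to rule out cleavage. Where smaller species are in excess, alter linkers or tag positions, and repeat sizing and imaging before ascribing amplitude or decay to isoform biology.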